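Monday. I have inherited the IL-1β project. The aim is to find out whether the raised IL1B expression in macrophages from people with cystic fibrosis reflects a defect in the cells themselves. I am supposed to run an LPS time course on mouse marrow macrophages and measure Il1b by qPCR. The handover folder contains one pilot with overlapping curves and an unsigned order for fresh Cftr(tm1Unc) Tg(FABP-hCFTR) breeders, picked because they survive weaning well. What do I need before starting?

I have to change the donors before that order goes out. The transgene that gets these mice through weaning is also expressed in their macrophages, giving about as much human CFTR RNA as a normal cell has mouse Cftr. Fresh breeders would very likely do the same, and I could miss a real effect however many I used.

I will request transgene-free nulls and wild-type littermates. F508del would also do, provided it isn't gut-corrected and I confirm the defect functionally. My fallback for obstruction is LysM-Cre, with Cre-matched controls and measured deletion.

Next I need evidence from the cultured cells, since tail DNA says nothing about expression. I'll run DNase-treated RNA through one assay for the disrupted mouse region and one for human CFTR, alongside wild-type macrophages, CFTR-expressing human epithelial cells and no-RT wells. I'll sequence any cross-species product and blot with an antibody that sees both proteins.

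Did the transgene cause the overlapping curves? Possibly, but functional rescue hasn't been demonstrated. I'll file the pilot under "mouse Cftr absent, human CFTR probably present" and rerun it.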